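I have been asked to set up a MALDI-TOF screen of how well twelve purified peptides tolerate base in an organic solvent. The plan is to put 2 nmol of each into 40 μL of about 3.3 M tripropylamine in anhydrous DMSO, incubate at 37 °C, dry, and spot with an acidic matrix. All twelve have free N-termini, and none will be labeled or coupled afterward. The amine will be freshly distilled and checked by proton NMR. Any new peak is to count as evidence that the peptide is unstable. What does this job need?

First I must look for peaks 40.031 Da above each parent, and compare them with a control in a non-amine base. Molar tripropylamine gives peptides that adduct because trace propionaldehyde condenses with them, losing water. It happens in anhydrous DMSO as well as in water. Under the proposed scoring rule, I would be calling a peptide unstable because of an impurity in our bottle.

Distillation doesn't prevent this, and proton NMR can miss aldehyde that headspace GC-MS detects. The adduct forms in the tube and survives drying, so I can't count on MALDI to spare me.

My steps will be these.

1. I will prepare each peptide in tripropylamine as planned, and separately with a non-amine base, matching the basicity as closely as DMSO allows.
2. I will search for +40.031 Da, allowing it on N-termini and lysines in any fragment spectra. If it appears with both bases, I need to find another aldehyde source.
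3. If it is absent or negligible, I will carry on. If it affects scoring, I will mix 12 μmol n-propylamine with 131 μmol tripropylamine and enough anhydrous DMSO for about 40 μL.
4. I will leave that mixture for 20 minutes at room temperature, so the aldehyde is scavenged before I add 2 nmol peptide. Then I will incubate, dry and spot as before.
5. I will check all twelve spectra for the adduct. This dose leaves none detectable on angiotensin II. The chemistry should carry over, but I can't assume the dose is enough for these peptides.
6. I will repeat the check when the bottle changes or ages.

The roughly 6,000-fold excess of primary amine is acceptable because no labeling or coupling follows. I will score stability only from preparations in which the adduct is absent or negligible.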